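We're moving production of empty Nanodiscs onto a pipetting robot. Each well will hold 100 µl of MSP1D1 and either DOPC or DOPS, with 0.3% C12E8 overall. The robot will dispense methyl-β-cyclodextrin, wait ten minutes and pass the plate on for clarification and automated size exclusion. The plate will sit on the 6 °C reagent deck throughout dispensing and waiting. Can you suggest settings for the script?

Put the reaction plate on a heated position. In wells as in tubes, cyclodextrin removal of C12E8 gives fewer, less uniform empty discs in the cold, although both your lipids stay fluid. Don't rely on a longer wait at 6 °C to make up for it. Have the robot prewarm the mixtures for 5 minutes at 30 °C, then dispense 5.6 µl of 100 mM cyclodextrin per well, matching your 5.6 mM detergent mole for mole. Mix each well immediately, hold at 30 °C for 10 minutes, and only then chill the plate for purification.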